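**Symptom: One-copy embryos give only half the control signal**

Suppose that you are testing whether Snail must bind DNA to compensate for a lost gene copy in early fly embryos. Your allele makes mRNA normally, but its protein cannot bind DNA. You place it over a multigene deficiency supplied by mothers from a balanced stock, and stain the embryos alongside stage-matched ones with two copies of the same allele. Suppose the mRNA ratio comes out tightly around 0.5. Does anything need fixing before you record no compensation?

The ratio is already at 0.5, exactly what one copy gives when its output stays unchanged. The recovered fraction, 2R − 1, is zero for this value of R, so there is no extra expression to account for.

Deficiency mothers become a concern when a snail ratio lies above one half and you want to credit the excess to compensation. In wild type, they give a ratio roughly 0.25 higher than deficiency fathers do, most likely as an effect of the maternal genotype. For such a measurement you would cross in both directions, report both values if they differed, and work provisionally from the paternal one with maternally matched controls.

That shift makes compensation look greater, and you have found none even in the direction that flatters it. Reversing this cross is unnecessary for your conclusion, although the result gives no assurance about genotypes with functional Snail protein. Leave the protocol as it is, and record that the DNA-binding mutant shows no detectable compensation.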